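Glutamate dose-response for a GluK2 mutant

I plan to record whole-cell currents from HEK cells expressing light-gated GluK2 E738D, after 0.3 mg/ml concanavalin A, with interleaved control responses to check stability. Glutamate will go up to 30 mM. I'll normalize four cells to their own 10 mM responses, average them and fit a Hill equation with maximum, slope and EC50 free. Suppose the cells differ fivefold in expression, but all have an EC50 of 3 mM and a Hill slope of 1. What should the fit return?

Each cell's current is its own maximum multiplied by c/(c + 3), with c in mM. At 10 mM that fraction is 10/13, or about 0.77, so your reference is not saturating. Could that bias the fit? It would if you fixed the maximum at one, and averaging could distort the shape if the cells had different EC50 values. Here the maximum is free and every cell is at the same fractional activation at 10 mM. Expression cancels exactly, leaving the same curve for all four cells, 1.3c/(c + 3).

That cancellation does assume that current is measured equally well in large and small responses. Series resistance could compress the largest currents in your highest expresser. For example, 1 nA through 5 MΩ uncompensated costs 5 mV, roughly 8% of a 60 mV driving force. With modest currents and normal compensation, this should be minor. The reference and test responses must also come from the same receptor state, but concanavalin A suppresses desensitization and your interleaved responses would reveal meaningful drift.

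The fit should return an EC50 of 3 mM, a Hill slope of 1 and a maximum of 1.3 times the 10 mM response. Expect normalized values of 0.65 at 3 mM, 1.00 at 10 mM and about 1.18 at 30 mM. Your top dose reaches 91% of the true maximum, so the plateau involves a short extrapolation, which adds some uncertainty with noisy data but no normalization bias.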